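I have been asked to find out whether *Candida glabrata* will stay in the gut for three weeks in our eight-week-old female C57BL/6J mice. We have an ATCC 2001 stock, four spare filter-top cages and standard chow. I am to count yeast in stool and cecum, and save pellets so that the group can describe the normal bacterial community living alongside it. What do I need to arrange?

My first impulse is to order ampicillin, but that would disrupt the community we want to describe. It may also be unnecessary, since a single dose of this yeast can persist for three weeks in untreated mice. Labs get different outcomes even with these strains, so my four cages will be a local trial on ordinary water.

Three cages will get 10⁸ viable cells per mouse by gavage, and the fourth will get buffered saline. I'll collect individual pellets on days 1, 3, 7, 10, 14, 17 and 21, then take the ceca. Early positives could just be the dose passing through.

The plating needs the most thought. I'm hoping for only about 10³ CFU/g in the cecum. If I homogenize 50 mg in 1 mL and spread 0.1 mL, that means five colonies, which dilution could easily hide. I'll spread it neat on several chromogenic plates.

Loss despite a live inoculum and that sensitivity will be real clearance. I'll recommend the model only if most mice plateau and finish positive while the saline cage stays negative.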